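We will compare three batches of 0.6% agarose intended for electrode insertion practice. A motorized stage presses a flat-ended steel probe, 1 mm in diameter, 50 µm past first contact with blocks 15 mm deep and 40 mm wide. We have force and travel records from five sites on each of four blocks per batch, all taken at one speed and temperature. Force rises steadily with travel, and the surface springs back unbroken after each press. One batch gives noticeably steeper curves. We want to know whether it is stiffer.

A hasty report would get the quantity wrong if it called the raw slope a modulus, because the slope also depends on probe diameter. Before converting it, we must consider whether anything besides elasticity contributes.

That concern arises after puncture. A sharp, thin tip tends to cut a straight crack at nearly constant force, while a blunt one can form conical cracks and compress the gel, giving slopes tens of times steeper. Friction on the buried shaft can also raise force severalfold. Results vary between labs, so anyone interpreting such slopes should image the crack and measure withdrawal force in their own gel.

Here the surface springs back unbroken. There is no crack and no buried shaft, so we will use ordinary indentation analysis, without dye or lubrication controls.

1. We will subtract the baseline force, locate first contact, and correct travel for deflection of the load cell and holder.

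2. We will fit the slope k over the linear part of each loading curve, excluding the initial region where the face is still seating. The same depth window will apply throughout.

3. We will calculate Young's modulus as E = k(1 − ν²)/(2a), where a is the probe radius and ν is Poisson's ratio. Taking ν = 0.5 gives E = 3k/(8a). With k in mN/mm and a in mm, E is in kPa. The blocks are large enough that boundary effects should be small.

4. We will inspect the residuals for curvature and average the five sites within each block, treating blocks as the replicates.

5. We will compare batches by one-way analysis of variance and report pairwise differences with Tukey 95% confidence intervals.

If the steeper batch has a higher modulus and its intervals against the other batches exclude zero, we will conclude that it is stiffer at this speed and temperature.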